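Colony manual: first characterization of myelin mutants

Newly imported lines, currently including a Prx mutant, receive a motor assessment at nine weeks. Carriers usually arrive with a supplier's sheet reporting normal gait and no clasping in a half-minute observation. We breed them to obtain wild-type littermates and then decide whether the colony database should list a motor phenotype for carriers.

1. Leave the database field open at first. The supplier's check cannot reveal a mild defect in which the legs start wide and come together only after several minutes.
2. Under an approved protocol, suspend each mouse by its tail from a fixed bar and record its underside for six uninterrupted minutes. Rests might erase the effect. Take down any distressed animal, and any that clasps at once, since its deficit is already evident.
3. Have someone unaware of genotype average the heel-to-tail-base-to-heel angle over minutes 1–2 and again over minutes 4–5. Yes-or-no scoring can overlook a slow inward drift.
4. Judge carriers mainly by their late angles against littermates, because no universal cutoff exists. Wild types should generally still be wide, so inspect the rig and strain background if they are not.
5. Chart the whole time course, as evidence for these windows is limited to one model and age.
6. Follow up narrowing with rotarod and conduction tests, since posture alone is not diagnostic. Word negatives as "no narrowing within six minutes at nine weeks".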